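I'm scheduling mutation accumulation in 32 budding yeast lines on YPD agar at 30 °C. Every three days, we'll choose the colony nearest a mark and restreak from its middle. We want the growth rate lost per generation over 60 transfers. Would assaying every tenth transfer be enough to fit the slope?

That slope depends on sampling one region repeatedly, and extra measurements can't restore whatever a collection step excludes. Software that outlines leaf cells can similarly hide a shape difference, probably by missing the most lobed cells.

Your excluded cells are at the rim. In E. coli, center picking yields slower, more stress-tolerant lines than edge picking, probably because the center starves. For yeast this is only a suspicion, but your slope could be too steep.

Since position within a colony can itself select, lift each colony whole, vortex it thoroughly in 1 mL of sterile phosphate-buffered saline, and streak the suspension. Every tenth transfer is then reasonable. To test the suspicion, carry center-picked lines alongside. If it's right, they should end up slower than the resuspended ones.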